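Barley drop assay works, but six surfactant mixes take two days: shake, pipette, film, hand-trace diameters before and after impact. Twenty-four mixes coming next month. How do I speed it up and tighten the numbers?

Automate the tracing first, since it is probably both your slowest step and a source of scatter. With a diffuse backlight and fixed camera, a Fiji macro can subtract the background, threshold, fill holes and export initial diameter, maximum width and settled footprint for a whole folder. Check it against about 30 drops you have already traced, and save outline overlays so failures are easy to spot.

Next, clamp the pipette at a fixed height and keep the volume V constant. Mix by gentle inversion and change tips between treatments. Shaking and pipetting can trap bubbles, which inflate initial diameter and can give good spreaders low spreading factors. Flag drops clearly wider than (6V/π)^(1/3) and repeat any with bubbles. Rank by settled area at a fixed time, ideally from above, and use that calculated diameter for any ratios.

Mount barley segments on slides with double-sided tape in small, fresh batches, keeping leaf age, surface and vein direction constant. Direction matters because drops spread differently along and across the veins. Move to a dry spot for each drop and save only the impact frames and a settled one.

Run all 24 mixes in random order on each of three days, with three or four drops per mix daily, plus water and a reference mix. That keeps day effects from looking like treatment effects. Rehearse with your existing six first to check the timing and scatter.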